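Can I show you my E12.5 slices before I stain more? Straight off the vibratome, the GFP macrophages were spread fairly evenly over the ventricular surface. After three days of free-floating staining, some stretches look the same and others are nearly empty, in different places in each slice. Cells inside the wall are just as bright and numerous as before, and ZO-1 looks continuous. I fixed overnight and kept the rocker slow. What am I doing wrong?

Most likely the surface macrophages are being washed off. They sit on the ventricular lining with little holding them, so even slow rocking and solution changes can dislodge them. Random bare stretches, with intact ZO-1 and bright cells inside the wall, fit that much better than fading or poor staining.

For the next batch, cover that surface with agarose before staining. Embed the brain with its ventricles unopened and cut slices about 500 µm thick. With minimal transfers and rinses, gently drop agarose onto each slice (try 2 to 3% low-melting, near 37°C). Add a coverslip, let the gel set, remove the coverslip, and stain the slice within its gel. Start with one to three days per antibody, and count away from the cut faces, at depths where labeling is even.

Keep each slice submerged in its own well, exchange solutions slowly at the wall, avoid brushing the ventricle, and mount with a spacer. Gentle handling alone is unreliable, though. So are slide-mounted cryosections, even of intact heads, because these cells detach and collect on the glass.

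The gel may not hold every cell, so before staining more, image one freshly re-embedded slice, then reimage the same stretches after blocking, primary and the final washes. Take z-stacks, look for bare patches or clumps, and add DAPI to confirm that any lost GFP means lost cells.

If you only need GFP counts, imaging straight after cutting and re-embedding is simpler still. Your stained slices remain useful for cells inside the wall, but don't count surface cells from them, even in stretches that look normal. The loss is too uneven for a correction factor.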